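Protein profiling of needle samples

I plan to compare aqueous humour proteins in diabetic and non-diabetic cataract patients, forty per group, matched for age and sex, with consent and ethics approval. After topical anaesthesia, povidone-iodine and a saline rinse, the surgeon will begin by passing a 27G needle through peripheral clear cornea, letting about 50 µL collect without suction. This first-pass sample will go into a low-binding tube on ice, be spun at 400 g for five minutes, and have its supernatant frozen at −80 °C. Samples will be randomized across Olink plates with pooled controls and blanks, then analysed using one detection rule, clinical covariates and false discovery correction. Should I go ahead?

We can trace the fluid from the eye to the freezer. Until the needle enters, it sits behind a blood–aqueous barrier that surgery has not yet disturbed. Once pressure falls, plasma proteins can begin leaking in, possibly faster in diabetic eyes. That response develops over minutes, however, and we are collecting at the very start, taking roughly a quarter to a third of the chamber volume. The first fluid should therefore represent the resting eye, and avoiding suction reduces the chance of drawing in the iris.

What might it pick up on the way out? Tears, anaesthetic and iodine lie on the surface, but the saline rinse removes much of them, and the sample travels inside the needle. The tip could also carry corneal cells, which deserves thought because aqueous is dilute and diabetic epithelium can be fragile. Still, a fine bevelled needle mostly parts tissue, and the gentle spin should remove intact cells and fragments before freezing can burst them. Some protein from torn cells may remain, but discarding the first drops would sacrifice scarce sample and push collection toward a more disturbed chamber.

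In the tube, ice slows proteolysis and cell leakage during the wait, while low-binding plastic limits adsorption. The volume is ample for Olink. Some targets will probably fall below detection because aqueous contains far less protein than plasma, but that chiefly limits coverage, and the blanks and common detection rule address it. Diabetic samples may also contain more plasma protein overall through chronic barrier leakage. That would be a real feature of the fluid you set out to compare, even though it would not demonstrate local production.

I would go ahead as planned. I am reasonably confident that the risk of collection or handling creating a misleading group difference is low, and none of these concerns justifies changing the protocol.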